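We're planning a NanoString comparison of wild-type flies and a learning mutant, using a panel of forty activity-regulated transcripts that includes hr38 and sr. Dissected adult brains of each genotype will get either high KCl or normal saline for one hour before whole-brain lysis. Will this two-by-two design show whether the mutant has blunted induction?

That one-hour KCl exposure leaves you little induction to blunt. Whatever instrument counts the transcripts, wild-type hr38 and sr will be up just twofold or so, and most responding genes will be stress genes. An hour is adequate for optogenetic or thermogenetic activation, but KCl gives a broader, larger response at 90 minutes. Plan replication around modest effects, as both markers will still rise less than with those methods in live animals. Lyse all four groups at 90 minutes, then compare the KCl-to-saline ratios between genotypes.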